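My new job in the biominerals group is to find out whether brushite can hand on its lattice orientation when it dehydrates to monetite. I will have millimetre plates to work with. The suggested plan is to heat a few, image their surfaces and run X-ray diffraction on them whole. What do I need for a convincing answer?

I remember that heated millimetre gypsum gives an unoriented bulk product beneath aligned needles, while gypsum ground first gives locally single-crystal grains. That doesn't establish anything for brushite, but I should check for it before trusting whole plates.

Gypsum's temperature and electron dose may not transfer, so I must find my own, watching repeated exposures for damage. I'll grind before heating, take low-dose electron diffraction from submicrometre areas of several grains, and count single-crystal monetite patterns as support for inheritance in small grains only.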